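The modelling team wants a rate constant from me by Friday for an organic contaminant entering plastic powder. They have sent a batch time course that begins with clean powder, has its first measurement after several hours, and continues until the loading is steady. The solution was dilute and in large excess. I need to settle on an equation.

My first sample may already include a surge of uptake from diffusion layers forming in the polymer. If I make one exponential climb there from zero, k could be several times too high, even tenfold, despite a respectable fit.

I cannot resolve that surge with such late sampling, but I can allow for it. I will discard (0,0) and fit loading to q = qe − (qe − q0)exp(−kt), with plateau qe and an adjustable intercept q0. Although the powder started clean, q0 stands for the surge, so retaining the origin would restore much of the error.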